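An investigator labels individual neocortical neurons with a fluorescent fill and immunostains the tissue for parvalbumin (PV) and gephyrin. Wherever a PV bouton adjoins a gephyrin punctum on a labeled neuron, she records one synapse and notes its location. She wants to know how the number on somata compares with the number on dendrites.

Gephyrin is undetectable at roughly 20–35% of somatic PV synapses and 10% of dendritic ones, although evidence is limited.

**1. How does this affect her comparison?**
The soma loses proportionally more synapses, so her soma/dendrite ratio comes out too low.

**2. What should she count instead?**
She should count contacting PV boutons containing VGAT or synapsin and apposing GABA-A receptor α1 on the cell, regardless of gephyrin.

**3. How can she verify those counts?**
She should measure each compartment's detection rate against independently identified synapses, subtract chance appositions from each count, and divide by that rate.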